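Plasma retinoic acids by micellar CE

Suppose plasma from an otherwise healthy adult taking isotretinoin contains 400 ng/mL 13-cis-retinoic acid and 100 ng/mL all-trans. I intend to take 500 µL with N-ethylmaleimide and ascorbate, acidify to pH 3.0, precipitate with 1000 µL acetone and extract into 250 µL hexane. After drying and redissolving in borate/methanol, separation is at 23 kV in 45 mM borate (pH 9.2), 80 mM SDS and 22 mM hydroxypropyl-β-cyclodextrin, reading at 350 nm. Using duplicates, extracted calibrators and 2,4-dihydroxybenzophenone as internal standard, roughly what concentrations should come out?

My first question is what else ends up in the hexane. At pH 3 the retinoic acids are protonated and extract well, but neutral retinoids will come too. Retinal and retinyl acetate are too scarce in plasma to matter. Retinol is the serious candidate, at roughly 500 ng/mL, and although it peaks near 325 nm, it still absorbs appreciably at 350 nm. If it sat under the all-trans peak, it could double that result or worse.

Would it sit there, though? At pH 9.2 the acids are anions, with their own mobility and some repulsion from the SDS micelles, while retinol stays neutral and strongly favours the micelles. The cyclodextrin adds selectivity by shape, which also helps separate the isomers. Overlap would take a coincidence between quite differently behaving molecules, so I expect retinol to give a separate peak. The drug's 4-oxo metabolite is abundant, but it is considerably more polar and should also migrate apart.

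Next I wonder about isomerisation, since converting just 5% of the 13-cis to all-trans would raise the smaller result by 20%. However, N-ethylmaleimide blocks the thiols that catalyse this, and ascorbate limits oxidation. With the amber light usual for retinoid work, I expect little conversion.

Finally, is there enough signal? The aliquot contains 50 ng of all-trans. Redissolved in a few tens of microlitres, that gives roughly 1–2 µg/mL, or around a milliabsorbance unit across a typical capillary, which is small but measurable. Incomplete extraction should affect the extracted calibrators similarly, and the internal standard covers volume and injection variation.

I therefore expect about 400 ng/mL 13-cis-retinoic acid and 100 ng/mL all-trans, within roughly 10–15%, with the smaller peak somewhat less precise.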